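Two rounds of chromatography can leave complex I, a respiratory enzyme purified from yeast, mixed with a second enzyme that consumes the same fuel. Measure fuel consumption, and a dead mutant seems active. A blank without the enzyme preparation reveals nothing, because it lacks the contaminant too.

Researchers who attach dye to virus-like particles face a related problem. Tiny membrane sacs shed by cells accompany the particles and can capture almost all the label, so a bright sample may contain mostly dim particles. Each measurement awards one participant the work of two.

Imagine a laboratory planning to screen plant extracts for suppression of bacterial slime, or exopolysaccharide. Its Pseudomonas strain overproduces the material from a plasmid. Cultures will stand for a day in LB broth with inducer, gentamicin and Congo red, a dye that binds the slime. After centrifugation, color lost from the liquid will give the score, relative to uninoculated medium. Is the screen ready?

Once again, a single number collects every contribution, wanted or not. The counterpart of the extra enzyme and the membrane sacs is gentamicin, which can turn Congo red into a precipitate. Dye would disappear even where slime was scarce, and a useful extract could be missed. This time the blank does contain the intruder, but cells may change how much precipitates, and less dye remains to measure.

Fortunately, this intruder is optional. The laboratory should keep gentamicin in its overnight starter cultures, spin those down, and resuspend the cells in antibiotic-free broth. Each extract should also be incubated and spun with dye medium alone, where it should cause neither a red pellet nor fading. The screen can then use 40 µg/mL Congo red, with gentamicin absent from every culture and control.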